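Sorting white cells into types is the job of a blood analyser, and some do it by staining an enzyme in neutrophils. I read that isolating the cells makes them shed this enzyme, so some are called monocytes.

My other reading concerned synuclein deposits in mouse brain. A few lack the standard phosphorylation marker, for no known reason, and these often lie in dying cells, so requiring it undercounts death. Both methods overlook cells whose altered state comes with a weaker label.

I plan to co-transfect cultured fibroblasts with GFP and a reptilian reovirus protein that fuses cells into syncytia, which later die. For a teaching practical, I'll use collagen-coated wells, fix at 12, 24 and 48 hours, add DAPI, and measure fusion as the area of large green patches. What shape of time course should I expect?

My label is GFP, and my overlooked cells would be the oldest syncytia. I suspect that the curve will flatten or fall late, understating fusion, and that I could mistake this for detachment. The reading can't tell me whether or when this will happen.

In mouse hepatitis virus infection, dying syncytia do lose GFP while still attached, so I need a way to see mine without it. I'll identify them as clusters of DAPI-stained nuclei, checking the cutoffs against hand-marked examples and equally dense GFP-only wells. An overlay should reveal any dark ones. At each time I'll report syncytia, GFP area and cell number together.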